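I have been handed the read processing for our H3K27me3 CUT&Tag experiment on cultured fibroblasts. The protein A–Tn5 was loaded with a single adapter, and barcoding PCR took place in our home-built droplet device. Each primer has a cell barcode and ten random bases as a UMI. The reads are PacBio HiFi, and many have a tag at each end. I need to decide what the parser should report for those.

My default would be to treat the UMIs as independent and reject repeats, but that would discard good fragments. These strands have complementary ends and probably fold back to copy their own tags, so most pairs should match, whichever sequencer reads them. I will reverse-complement one tag and set an edit-distance cutoff that few UMIs shuffled within cells pass. Matching copies can correct each other, while unmatched and single-tag reads stay too. Roughly 80% matching is only a guide from one platform, so I will measure our device's fraction.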